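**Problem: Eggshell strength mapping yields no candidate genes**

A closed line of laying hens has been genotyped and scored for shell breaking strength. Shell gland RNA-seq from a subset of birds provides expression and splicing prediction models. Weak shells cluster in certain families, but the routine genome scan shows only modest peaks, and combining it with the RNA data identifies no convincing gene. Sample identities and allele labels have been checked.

**Possible cause.** The loci may act recessively. A routine additive scan retains about 2q/(1+q) of the chi-square signal for a fully recessive allele of frequency q, and every downstream analysis inherits that loss.

**Remedy.** Give S-PrediXcan and colocalization recessive statistics. Your dosage-based models remain usable because an allele can alter RNA in proportion to copy number while weakening shells only in homozygotes.

1. Fit three mixed models with a genomic relationship matrix. Code reference homozygotes, heterozygotes and alternate homozygotes as 0/1/2, 1/0/0 and 0/0/1. Minor allele and tested homozygote frequencies should exceed about 0.5%.
2. At each variant, take the recessive coding with the smaller P value. Negate 1/0/0 effects so that everything refers to the alternate allele.
3. If recessive peaks are stronger, send those statistics to both tools without filtering by significance. Keep additive statistics for loci they describe better.
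4. Run S-PrediXcan for expression and splicing. It calculates Z = Σ w·z·σ(variant)/σ(prediction), with dosage weights w, your chosen GWAS z-scores z and standard deviations σ. Apply separate Bonferroni corrections to genes and intron clusters.
5. Run coloc.abf around peaks with P < 5×10⁻⁸, sizing windows to the line's linkage disequilibrium. Retain significant genes with PP.H4 above 0.8.
6. Add the best colocalized variant as a covariate and verify that the peak vanishes. Plot shell strength and the RNA phenotype by genotype to check inheritance and direction.

**Limits.** Support for this approximation comes from one cattle breed, and its calibration is unknown. Picking between codings inflates significance, and dosage correlations only approximate those among recessive tests. Inspect regions away from peaks for inflation, and always require colocalization. Expect no improvement if the loci are additive or homozygous hens are scarce.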